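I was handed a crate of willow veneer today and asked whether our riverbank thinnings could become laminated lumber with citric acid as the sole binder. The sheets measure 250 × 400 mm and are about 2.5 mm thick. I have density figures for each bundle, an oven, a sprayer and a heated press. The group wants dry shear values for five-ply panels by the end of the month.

My instinct is to coat everything that will touch, but that could make me reject willow unfairly. Poplar bonded this way tends to come apart badly where two equally treated faces meet. I will therefore give each joint one treated face and one bare face. The acid esterifies hydroxyl groups in the wood's lignin and carbohydrates, so I need intimate contact between the plies.

1. I will pick smooth sheets from the lightest bundles, since they absorb more evenly.
2. Each face is 0.10 m², so at 134 g/m² it takes 13.4 g of 50% aqueous solution, containing 6.7 g of acid. That goes on the upper faces of plies one to four, counting upward. I will shield their backs and keep ply five away from the sprayer.
3. I will pencil a cross on each wetted face and give the veneers six hours at 60 °C.
4. I will lay them up with crosses upward and grain aligned, finishing with the bare ply.
5. With the platens at 180 °C, I will hold 1.5 MPa for 5 minutes and 3.0 MPa for 10, then ease to 1.5 MPa and 0.5 MPa for 2.5 minutes apiece.
6. I will saw the panels, look for open joints and compare dry shear with the 1 N/mm² minimum.

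Dark brown joints will not worry me. If one opens, I will look for a reversed sheet or stray spray before considering more acid.

These are unoptimised poplar settings, so willow needs its own trial. The case against two coats is also only qualitative, and a second coat doubles the dose. To learn whether amount or position matters here, I will make replicate panels with 13.4 g on one face, 6.7 g on each and 13.4 g on each, all dried and pressed alike. Wet strength will need separate testing.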